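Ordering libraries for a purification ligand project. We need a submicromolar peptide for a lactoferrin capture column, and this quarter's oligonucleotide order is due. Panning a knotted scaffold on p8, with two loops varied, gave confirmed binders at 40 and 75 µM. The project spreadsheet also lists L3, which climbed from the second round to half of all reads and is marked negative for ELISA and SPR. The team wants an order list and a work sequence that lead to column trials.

1. Budget for L3 as well as the 40 µM binder. Every later purchase depends on this choice. Multivalent panning can enrich binders below both assays' limits, so ordering only for confirmed hits could exclude the most improvable parent.
2. Order single-position NNK oligonucleotides covering every non-cysteine residue, because mapping by selection needs no Kd. Pan the pool twice. Using frequencies before (F0) and after (F1), calculate (F1−F0)/(1−F0) for gains and (F1−F0)/F0 for losses.
3. Include target-free panning, since nobody knows how often such parents succeed. Cancel L3 if recovery and preferences match.
4. Buy confirmed peptide to compete against titrated L3 phage. Inhibition supports overlapping sites, while a negative is inconclusive.
5. Order a fully randomized library for each untouched loop, holding the selected loops constant. Build these on p8 to retain weak binders.
6. Defer p3 libraries until some of about ten improved clones exceed twice ELISA background on p3. Then vary useful secondary loops fully and the original loops softly.
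7. Choose column ligands by SPR of folded synthetic peptides, because matching ELISA signals can conceal large affinity differences.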